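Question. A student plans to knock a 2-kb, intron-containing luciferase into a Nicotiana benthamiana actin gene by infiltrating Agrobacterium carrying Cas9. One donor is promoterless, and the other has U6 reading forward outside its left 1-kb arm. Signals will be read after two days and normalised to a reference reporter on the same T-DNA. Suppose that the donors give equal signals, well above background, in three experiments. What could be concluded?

Model answer. Uneven delivery is the obvious concern, but the reference on the same T-DNA corrects for it.

The real limit is that the added element appears in only one configuration. A negative result then applies to the element and its configuration together, and repeating the experiment cannot separate them.

The student may conclude that U6, on the left and reading forward, gives no detectable gain at this locus. To say that donor promoters do not help, or that polymerase III cannot cope with 2 kb, would go too far. Either claim could lead to a needless change of promoter, or to regeneration with a basic donor that may produce no stable knock-ins.

In fact, a U6 that is ineffective on the left can raise knock-in about fourfold when placed outside the right arm and pointed backward, with an insert of this size. The evidence is from a single locus, and does not establish whether position, direction or transcription itself is responsible. The student should record the null as specific to the arrangement tested, then add a matched right-end reverse donor. All three should be infiltrated with identical nuclease and guides, in at least three independent experiments, with each activity divided by the promoterless value. Only after testing both ends should the student choose a donor or give up on U6.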